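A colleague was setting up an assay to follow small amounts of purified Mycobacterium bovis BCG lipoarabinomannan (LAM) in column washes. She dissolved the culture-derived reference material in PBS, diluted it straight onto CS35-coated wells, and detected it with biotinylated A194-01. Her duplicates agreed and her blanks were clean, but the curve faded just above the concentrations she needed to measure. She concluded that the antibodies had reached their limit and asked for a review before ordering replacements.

Before replacing the antibodies, deacylate the LAM. Succinate and other esters probably hide many arabinan epitopes, and removing them can bring saturation at roughly eight- to tenfold lower concentration. Try 0.25 N NaOH for two hours at 37 °C, then neutralize and desalt, treating standards and samples alike. Base also strips the anchor's fatty acids, which impairs coating onto plastic but carries no net penalty with antibody capture. The gain needs confirming for her material, so she should compare sandwich curves and detection limits against native LAM at matched carbohydrate concentrations.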